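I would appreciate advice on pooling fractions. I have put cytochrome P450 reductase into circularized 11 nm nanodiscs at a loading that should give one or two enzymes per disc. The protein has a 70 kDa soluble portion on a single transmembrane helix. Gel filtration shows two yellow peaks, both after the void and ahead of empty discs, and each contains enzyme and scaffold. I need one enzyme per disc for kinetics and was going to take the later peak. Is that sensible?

Yes, take the later peak. Two-copy discs can run late, even with one-copy discs from a smaller scaffold, when the added protein evicts much of the lipid from a fixed belt and contributes little outside it. Your enzyme's lone helix displaces only a handful of lipids, while each copy hangs 70 kDa in solution. A second copy should therefore enlarge the particle and bring it off earlier. Pool the center of the later peak, confirm on a calibrated gel that there is about one enzyme per two scaffolds, and proceed with the kinetics.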